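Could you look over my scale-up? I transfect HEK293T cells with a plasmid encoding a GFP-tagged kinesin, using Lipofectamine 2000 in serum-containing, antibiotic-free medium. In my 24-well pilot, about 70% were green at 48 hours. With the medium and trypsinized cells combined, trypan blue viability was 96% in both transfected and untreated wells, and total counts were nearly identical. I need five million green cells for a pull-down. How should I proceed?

Scale up the protocol you have. In sensitive lines, lipofection triggers caspase-dependent apoptosis, and the dying cells float away unnoticed. Those lines can benefit from a pan-caspase inhibitor such as Q-VD-OPh, added shortly before the complexes and left in. Your counts included the medium, however, and both viability and cell number matched untreated wells. You have no excess death to prevent.

1. Calculate the pilot's yield per well as total cells times the viable fraction times the green fraction among viable cells.
2. Multiply that by about 30 to estimate the yield of a 10 cm dish, which has roughly 30 times the growth area.
3. Divide five million by this estimate, round up, and add a spare dish for handling losses.
4. Seed at the pilot's density, and scale DNA, lipid, and medium by area. Keep the serum and continue to omit antibiotics.
5. Harvest at 48 hours. Before lysis, check viability and fluorescence in a sample containing both floating and attached cells, since performance can shift with vessel size.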